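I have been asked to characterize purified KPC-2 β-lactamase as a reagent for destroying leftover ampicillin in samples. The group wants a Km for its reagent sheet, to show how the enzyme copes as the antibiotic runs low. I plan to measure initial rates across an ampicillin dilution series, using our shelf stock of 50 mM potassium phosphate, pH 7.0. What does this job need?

The buffer needs changing first. At this pH, phosphate competitively inhibits KPC-2 (apparent Ki about 7 mM), so my Km would come out inflated. I'll use 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. HEPES can raise Km too, so it stays dilute. I'll also repeat the curves from 10 to 100 mM buffer, holding pH steady and evening out ionic strength with NaCl, to see whether Km drifts. The sheet will carry the dilute HEPES value, with the recipe beside it.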